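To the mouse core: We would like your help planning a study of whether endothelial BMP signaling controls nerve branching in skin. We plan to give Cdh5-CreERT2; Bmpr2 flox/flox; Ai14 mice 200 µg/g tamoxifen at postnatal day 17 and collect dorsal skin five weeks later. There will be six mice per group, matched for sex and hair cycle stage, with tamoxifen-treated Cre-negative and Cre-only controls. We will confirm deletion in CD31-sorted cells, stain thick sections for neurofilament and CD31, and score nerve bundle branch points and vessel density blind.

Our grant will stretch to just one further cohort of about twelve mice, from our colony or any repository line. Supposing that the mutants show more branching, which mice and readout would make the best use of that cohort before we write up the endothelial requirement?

A pup at day 17 weighs around 8 g, so your dose delivers about 1.6 mg of tamoxifen. I would expect good endothelial deletion, but that exposure could also recombine cells that express the driver weakly. This matters for a nerve phenotype because perineurial cells form a junctional barrier and may express VE-cadherin. I am unsure whether your transgene is active there or in Schwann cells, but losing Bmpr2 in the sheath could plausibly change how bundles divide.

Those cells are a tiny share of skin, yet they line the very bundles you will score. CD31 sorting would discard them, so it can confirm endothelial deletion without showing that deletion was confined there. Your controls already cover tamoxifen and Cre toxicity, and matching handles hair cycle remodeling. Blood cell recombination worries me less, since endothelium has essentially stopped producing blood progenitors by this age.

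I considered spending the cohort on an earlier time point, to see whether vessels change before nerves, or on local induction, to exclude systemic effects such as pulmonary hypertension. Both would retain the same driver and the same doubt about cell type. Deleting Bmpr2 in Schwann cells would test only one alternative, and a negative result would say little.

Numbers also argue against dividing the cohort. Six against six reliably detects only a difference of about 1.8 standard deviations, and groups of four need about 2.4. Extra sections sharpen each mouse's value but cannot remove variation between mice.

I would use all twelve to repeat the deletion with an independent endothelial driver, preferably Tek-CreERT2, comparing six Bmpr2 flox/flox mice with six driver-positive mice carrying wild-type Bmpr2. All should carry Ai14 and receive tamoxifen, with the same ages and the same blind readout of branch points per length of nerve. Allow at least two generations of breeding.

Before ordering, examine tdTomato in thin optical slices of your existing skin for labeled CD31-negative cells in or around nerves, and repeat that check in the new line. Also measure deletion in its sorted endothelium, because Tek drivers can be less efficient and Ai14 recombines more readily than many floxed genes. If branching increases again with the nerve sheath unlabeled, I would be fairly confident in writing up an endothelial requirement.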